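Cells retain the effects of earlier culture conditions, often in ways that a viability test misses. Mouse B16F10 melanoma cells, once allowed to crowd, blacken and produce fewer or smaller tumours, although nearly all are alive at injection. They have probably shifted towards a mature, slow-growing state, so the remedy lies in the preceding passages.

Consider a worked case.

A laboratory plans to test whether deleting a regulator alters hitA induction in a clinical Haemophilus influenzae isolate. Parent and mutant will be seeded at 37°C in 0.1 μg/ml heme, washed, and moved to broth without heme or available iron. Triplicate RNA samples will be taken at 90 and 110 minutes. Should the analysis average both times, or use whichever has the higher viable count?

Both analyses let survival vouch for physiological condition, which earlier deprivation can impair well before anything dies. The lean seed corresponds to the crowded dish, and the plate count to the reassuring viability test. If either strain is sensitive, scatter could bury the regulator's effect. Here, moreover, there is no black pellet to give warning.

Sensitive H. influenzae can yield RNA too variable for Q-PCR while counts are at their highest, probably because heme reserves are already short. Neither analysis repairs this. Follow both strains to 150 minutes, and let even a small reproducible fall cast doubt on both sampling times. If either declines, reseed both at about 2 μg/ml heme, and require sustained counts and reproducible RNA before comparing induction.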